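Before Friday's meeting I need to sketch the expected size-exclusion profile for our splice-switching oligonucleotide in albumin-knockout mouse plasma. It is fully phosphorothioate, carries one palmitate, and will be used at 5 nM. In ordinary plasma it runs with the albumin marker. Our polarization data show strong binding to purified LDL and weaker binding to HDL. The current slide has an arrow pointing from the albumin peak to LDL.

That arrow is premature. LDL binds tightly but is scarce, and we have ignored the backbone's own partners. Histidine-rich glycoprotein binds such oligonucleotides tightly and elutes near albumin, so matching the marker never proved albumin binding.

I will get its Kd, along with transferrin's, and divide each carrier's binding-site concentration in knockout plasma by its Kd. Adding these weights within each size window will show which dominates. My provisional sketch keeps the peak at 60–80 kDa. Evidence for this is limited, so I will check whole plasma and test the carrier by depletion and add-back.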